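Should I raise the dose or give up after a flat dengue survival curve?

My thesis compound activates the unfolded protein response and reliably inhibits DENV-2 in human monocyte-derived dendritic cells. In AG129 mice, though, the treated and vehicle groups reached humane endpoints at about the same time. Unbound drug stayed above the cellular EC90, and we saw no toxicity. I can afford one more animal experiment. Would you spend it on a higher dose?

The standard move is to escalate or quit, but both assume that the mouse has everything your compound needs. AG129 animals lack receptors for type I and II interferons, and a drug acting through the unfolded protein response might still depend on them. More drug would not fix that.

Spend the money on cells first:

1. Make bone marrow macrophages from AG129 and wild-type mice, and run matched infections with vehicle or nontoxic doses.
2. Read out viral RNA and plaques. Dengue can grow poorly in wild-type cells, so check that you have room to detect a decrease.
3. Compute log10(vehicle titer / treated titer) per strain and test the strain-by-treatment interaction.

An effect in wild-type cells alone means your survival curve may be a false negative. Follow up with receptor blockade or matched knockouts to exclude background differences. An effect in both makes quitting more reasonable, and no effect in either suggests cell-type restriction.

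Support for this explanation is still sparse, so don't claim it in your thesis without those checks.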